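When you test whether a protein is needed for HUVECs to align and elongate under laminar flow, the basal medium can decide the answer. In cells grown in EGM-2 and sheared for 24 hours at 12–15 dyn/cm², VEGFR2 siRNA suppresses both responses in M199, but neither in EBM-2 with 2% serum. If you simply used EBM-2, the base of EGM-2, you would call VEGFR2 dispensable. Not every protein behaves this way: Tie-2 knockdown suppresses both responses in both media.

The basal medium itself is responsible, since the difference persists with matched serum and no growth supplements. The ingredient and mechanism are unknown. Signalling downstream of VEGFR2 might differ between media, or cells might need VEGFR2 just to cope with the switch to M199. Shear still triggers VEGFR2 phosphorylation in EBM-2, so phosphorylation does not tell you whether knockdown will impair alignment.

Before calling any protein dispensable, compare the media directly.

1. A workable setup is to seed 100,000 cells/cm² on fibronectin, grow them for 48 hours in EGM-2, and switch to flow medium four hours before shear.
2. Run control and knockdown cells from the same donor in both EBM-2 and M199, each with 2% fetal bovine serum and 1% penicillin/streptomycin, at 15 dyn/cm² for 24 hours.
3. Confirm knockdown and intact monolayers in each medium. Tie-2 knockdown works as a positive control, though a few of these cells detach in low-serum M199.
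4. Measure orientation and elongation from ellipses fitted to VE-cadherin outlines. Over 500 cells across at least five fields per channel is a workable sample. Test whether the knockdown effect differs between media.

Complete M199 also reveals the VEGFR2 phenotype, at 12 dyn/cm², but its 20% serum, growth supplement and heparin are not needed.

This medium dependence is shown for VEGFR2 siRNA in HUVECs. It isn't established for other flow-sensing proteins, other endothelial types or other flow media such as complete EGM-2, so make the comparison in those cases too. Shear magnitude also changes knockdown results: in EBM-2, silencing the phosphatase VE-PTP improves alignment at 5 dyn/cm², impairs it at 15 and has no effect at 30. No negative result excludes a role for protein left after knockdown.

To detect the VEGFR2 phenotype, use M199 rather than EBM-2. For a new target, run both. If the results differ, report the effect as medium-dependent and study it in the medium that shows it. If they agree, use either, and limit your claim to the media and shear tested.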